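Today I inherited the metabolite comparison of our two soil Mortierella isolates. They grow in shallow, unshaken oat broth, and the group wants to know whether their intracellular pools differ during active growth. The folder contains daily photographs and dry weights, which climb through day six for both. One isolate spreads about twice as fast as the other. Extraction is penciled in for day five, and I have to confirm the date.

Those weights cannot settle it, since mycelium may keep growing after exhausting the free amino acids. I need to stage cultures by what their broth still holds. Oomycete mats can consume half while covering just a fifth of the surface, though I must calibrate Mortierella myself. Starting with tiny colonies, I will measure amino acids in filtered, deproteinized broth and calculate spent concentration over uninoculated concentration. Each isolate gets its own date, when a similar share, roughly half or more, remains. Then I will repeat the assay on every extracted culture's broth.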